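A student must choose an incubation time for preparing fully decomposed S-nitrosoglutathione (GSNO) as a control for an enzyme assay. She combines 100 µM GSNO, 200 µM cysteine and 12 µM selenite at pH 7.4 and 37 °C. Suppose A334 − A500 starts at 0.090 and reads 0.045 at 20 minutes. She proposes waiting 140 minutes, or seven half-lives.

**1. Is the half-life really 20 minutes?**

Probably not. This mixture should exhaust GSNO in about five minutes. Secondary products then add absorbance that subtracting A500 does not cancel.

**2. What should she measure?**

She should collect spectra every 30 seconds, locate the lowest A334 − A500, and calculate (A_start − A_min)/A_start. A rebound makes this a lower bound on decomposition.

**3. How should she set the incubation?**

She should fit only the decline to c + a·exp(−bt), allow seven half-times of ln(2)/b, and verify that the 334 nm band is gone.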